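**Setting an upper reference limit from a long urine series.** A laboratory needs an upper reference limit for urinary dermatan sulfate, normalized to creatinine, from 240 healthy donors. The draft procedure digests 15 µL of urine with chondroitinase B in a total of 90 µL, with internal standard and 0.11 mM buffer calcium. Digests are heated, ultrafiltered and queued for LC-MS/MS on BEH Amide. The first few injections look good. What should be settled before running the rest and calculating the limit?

**Main risk.** The draft needs EDTA after digestion to protect the column. Heating inactivates the enzyme, but neither it nor ultrafiltration removes free calcium. Without EDTA, this column reportedly loses resolution rapidly, so good early injections are little reassurance. Coeluting isomers could raise later results and set the limit too high.

**Action.** Apply the following to donors, calibrators and blanks.

1. Estimate calcium as buffer calcium + urine calcium × urine volume / digest volume. Urine at 5 mM gives 0.11 + 5 × 15 / 90 = 0.94 mM. EDTA must exceed calcium plus magnesium, so check concentrated urines especially.
2. Once incubation ends, bring EDTA to 2.5 mM. Add digest volume × 2.5 / (stock mM − 2.5), here 10 µL of 25 mM stock. Adding it sooner takes calcium from the enzyme.
3. Heat the sealed plate at 95 °C for 10 minutes, then spin at about 3,400 × g for 5 minutes.
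4. Filter the supernatant through 30 kDa regenerated cellulose with an identical spin. Polyethersulfone and polypropylene plates can bleed PEG-like material. Screen water and acetonitrile filtrates in advance for peaks repeating every 44 Da.
5. Add one volume of acetonitrile in glass inserts.
6. Stabilize a new column with processed urine pool, and reinject the pool regularly to follow retention, width and isomer resolution.
7. Normalize to creatinine and calculate the 97.5th percentile, using only runs in which resolution held. Prepare the initial specimens again by the revised procedure.

**Limits.** Support comes from one laboratory, with the mechanism unproven and the dose unoptimized. Qualification covered cerebrospinal fluid only, so validate urine first. Measure suppression on a spare column with and without EDTA. If it is large, trim the dose while preserving an excess, or send the EDTA window to waste.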